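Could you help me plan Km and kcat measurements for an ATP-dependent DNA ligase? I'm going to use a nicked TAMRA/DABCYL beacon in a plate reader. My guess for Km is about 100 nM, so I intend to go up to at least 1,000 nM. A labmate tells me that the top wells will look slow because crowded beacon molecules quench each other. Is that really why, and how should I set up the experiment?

That explanation is possible, but it hasn't been demonstrated. The labels or an impurity might instead slow the ligation itself. The effect is worth planning for whatever its cause: in this kind of assay, fluorescence can lag and apparent rates can drop from about 300 nM, even though unlabelled substrate shows no inhibition on a gel. Including such wells drags both constants down, and an inhibition term yields a misleading Ki.

1. Begin with 1 nM ligase, 0.1 mM ATP and 10 mM MgCl2. Take a reading every 5 seconds so that you can see a lag.
2. Find out how your own system behaves at 100, 225, 300, 600 and 1,200 nM beacon.
3. Alongside, dilute nicked and sealed beacon without enzyme. For the sealed version, replace the two short strands with one continuous strand. You need both, since nicked beacon gives appreciable signal.
4. Take fluorescence per nM from the linear part of each standard. Then v = initial fluorescence slope / (sealed calibration slope − nicked calibration slope).
5. If the standards stay linear and nothing lags or turns down, use your full intended range.
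6. Otherwise, follow early ligation of quencher-free substrate on a urea gel. Multiply fraction ligated by substrate concentration, as the fraction alone shrinks with normal saturation.
7. If gel rates drop too, consider real inhibition. If they hold up, start by keeping only beacon concentrations below those affected.
8. Fill in the retained range down to about 10 nM, fit v = Vmax[S]/(Km + [S]), and calculate kcat = Vmax/[E]. Call constants from a shortened range apparent. Should Km land near your cutoff, try gel time courses next.

If you can't run these checks, work at about 10–225 nM, discard any concentration that lags, and report apparent Km and kcat with no inhibition term.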